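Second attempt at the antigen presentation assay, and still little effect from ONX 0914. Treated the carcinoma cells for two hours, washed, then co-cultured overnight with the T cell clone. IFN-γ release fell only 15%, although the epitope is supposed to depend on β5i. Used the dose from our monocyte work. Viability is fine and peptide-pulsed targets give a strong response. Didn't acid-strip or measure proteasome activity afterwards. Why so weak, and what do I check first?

My best bet is that peptide-MHC complexes made before treatment are still stimulating the clone. ONX 0914 only cuts off new supply, and existing complexes can last many hours. Recovery probably adds to this, because the cells make fresh proteasomes overnight even though the inhibitor is covalent. The monocyte dose may also be too low for this line.

First, measure β5i activity with Ac-ANW-AMC in lysates taken straight after washout and the next morning, from tumor cells alone. Poor initial inhibition calls for a titration, roughly 30 nM to 1 µM, watching for constitutive β5 inhibition at the top. If the line needs an unusually high dose, blot for β1i: plenty of β5i with little β1i suggests β1-β2-β5i intermediate proteasomes, which may need more drug than immunoproteasomes. Little activity even in vehicle cells suggests they need 48 hours of IFN-γ to induce β5i.

If initial inhibition is good, strip treated and vehicle cells in pH 3 citrate-phosphate buffer for one to two minutes, neutralize, and allow four to six hours of recovery with drug or vehicle present. Then fix lightly, quench and wash before adding T cells, which prevents further presentation and keeps drug off the clone. Include cells fixed immediately after stripping as your baseline, plus peptide-pulsed controls.

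Titrate target numbers too, as a saturated clone can hide a large drop in epitope. If presentation still returns with β5i blocked, knock out PSMB8 to test whether this line really needs it.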